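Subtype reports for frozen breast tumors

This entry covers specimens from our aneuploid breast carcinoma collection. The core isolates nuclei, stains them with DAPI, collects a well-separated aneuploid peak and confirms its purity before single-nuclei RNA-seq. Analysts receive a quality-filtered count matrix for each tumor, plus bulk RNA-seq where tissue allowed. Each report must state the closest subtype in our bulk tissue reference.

1. Note the preparation. In unsorted tissue, unevenly recovered normal nuclei can distort subtype calls, so only neoplastic nuclei are summed. Our aneuploid gate has already excluded normal nuclei.
2. Sum raw counts from all delivered nuclei, because further selection would only discard tumor data.
3. Normalize to the reference, correct platform effects and classify as usual, so that samples are compared on one scale.
4. Check calls against markers and available bulk profiles, because labs report mixed success in transferring bulk subtypes to nuclei.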